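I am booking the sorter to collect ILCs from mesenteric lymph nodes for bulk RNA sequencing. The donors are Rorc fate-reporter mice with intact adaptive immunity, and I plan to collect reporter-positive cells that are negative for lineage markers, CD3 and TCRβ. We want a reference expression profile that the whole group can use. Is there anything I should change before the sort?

Add CD5 in a separate channel and collect only CD5-negative cells, placing the boundary with a fluorescence-minus-one control and your sample's T cells. Reporter-positive αβ T cells can downregulate CD3 and their receptor while retaining CD5, and they can account for half or more of a gate like yours. Once they are lysed with the ILCs, their RNA becomes part of your reference. The proportion in lymph nodes is uncertain, so record it, sort the CD5-positive fraction too, and compare Trac transcripts in both fractions against T cell and non-T-cell controls.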